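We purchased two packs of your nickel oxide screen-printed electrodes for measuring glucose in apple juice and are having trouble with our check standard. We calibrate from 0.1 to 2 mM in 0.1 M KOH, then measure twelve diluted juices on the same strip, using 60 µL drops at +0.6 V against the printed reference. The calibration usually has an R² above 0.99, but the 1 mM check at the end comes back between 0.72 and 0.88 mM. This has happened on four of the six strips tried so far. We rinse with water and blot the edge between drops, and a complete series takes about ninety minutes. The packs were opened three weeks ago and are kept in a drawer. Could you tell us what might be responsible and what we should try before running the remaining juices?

The likeliest cause is gradual fouling of the nickel surface by juice components. Drift of the printed reference in KOH comes next, then carbonate uptake by alkali left open. Drawer storage is unlikely to matter.

To separate these, run only 1 mM standard on a fresh strip for ninety minutes, using your usual routine. If it holds, blame the juice. If it falls, try freshly prepared standard, since glucose also degrades in KOH, then compare voltammograms from before and after. Shifted nickel peaks suggest reference drift, so adjust the potential or use an external reference. If they only shrink, gluconate from glucose oxidation may be sticking to the nickel. Holding about −0.2 V versus Ag/AgCl for 60 s after each reading may release it. This is uncertain in KOH, so compare drift without it.

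For the remaining juices, precondition strips by cycling in KOH until stable, add alkali just before measuring, and check every three samples. Replace strips beyond 5 to 10% drift, and repeat juices from failed runs.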